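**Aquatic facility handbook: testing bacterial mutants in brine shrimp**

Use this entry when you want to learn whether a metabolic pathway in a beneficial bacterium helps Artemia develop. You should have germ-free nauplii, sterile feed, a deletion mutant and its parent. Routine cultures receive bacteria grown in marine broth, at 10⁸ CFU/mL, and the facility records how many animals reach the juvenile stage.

A quick comparison under routine conditions could label a useful pathway dispensable. The added cells may themselves supply the missing nutrients, and extra replicates cannot remove that supply.

1. **Test both strains at about 10³ and 10⁸ CFU/mL together.** The small inoculum must grow on the feed, which exposes metabolic defects.
2. Wash cells, plate inocula, match feed and include uninoculated controls, so that groups are comparable.
3. Confirm that the parent works at the low dose. Otherwise, titrate up to the lowest reliable dose, because a failing reference tells you little.
4. Score individually housed animals daily across independent replicates, separating stalling from death.
5. Count viable bacteria in water and shrimp. Poor development suggests a metabolic contribution when counts are normal, but may otherwise reflect too few bacteria.
6. Fit the binomial model `juvenile ~ strain * dose + (1 | replicate)`, with corrected within-dose comparisons. High-dose recovery indicates masking.
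7. Complement hits to exclude unrelated mutations. Claim dispensability only when the low-dose interval excludes meaningful loss, stating dose and feed.

This precaution rests on one pathway in mosquitoes. Your two doses will check its relevance to shrimp.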